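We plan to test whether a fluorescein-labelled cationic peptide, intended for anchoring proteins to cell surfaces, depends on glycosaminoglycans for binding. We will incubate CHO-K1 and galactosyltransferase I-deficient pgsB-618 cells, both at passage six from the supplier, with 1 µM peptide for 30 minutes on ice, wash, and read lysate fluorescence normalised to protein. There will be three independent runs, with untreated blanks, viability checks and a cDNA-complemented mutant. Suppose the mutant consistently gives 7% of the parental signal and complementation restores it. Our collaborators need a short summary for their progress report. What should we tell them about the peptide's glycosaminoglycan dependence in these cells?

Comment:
A drop to 7% is large, so our first question is whether anything besides glycosaminoglycan loss could produce it. The pgsB-618 line came from mutagenesis and could differ from CHO-K1 in other ways, including its surface charge. However, restoring galactosyltransferase I restores binding, which an unrelated mutation or drift in culture would not explain. That enzyme adds the first galactose of the linker shared by heparan sulfate and chondroitin sulfate, so the rescue points squarely at those chains.

We should also ask whether lysate fluorescence fairly represents binding. Cationic peptides can be internalised, and fluorescein dims in acidic compartments or when crowded together. Thirty minutes on ice largely suppresses endocytosis, though, and lysis disperses the label into the same buffer for every line. Peptide stuck to the plastic would add a shared background, which would tend to shrink the difference we see. Unequal cell recovery and leaky dead cells are covered by protein normalisation and the viability checks, while the blanks account for autofluorescence.

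Then there is the question of how far the claim reaches. Because the mutant loses both classes of chain, we cannot say which one holds the peptide. Nor can we assign the remaining signal, which could reflect residual chains, other anionic surface molecules or background. Neither gap affects whether binding depends on glycosaminoglycans. Washing may remove weakly attached peptide, but what survives a wash is the relevant quantity for an anchor anyway.

With three consistent runs and a genetic rescue, we can be very sure of the conclusion, and the summary needs no further experiments. We would send them this: "Binding of the fluorescein-labelled peptide to CHO-K1 cells is strongly dependent on glycosaminoglycans. After 30 minutes on ice with 1 µM peptide and subsequent washing, galactosyltransferase I-deficient pgsB-618 cells retained 7% of the parental signal, normalised to protein, across three independent experiments. Complementation with the corresponding cDNA restored binding."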